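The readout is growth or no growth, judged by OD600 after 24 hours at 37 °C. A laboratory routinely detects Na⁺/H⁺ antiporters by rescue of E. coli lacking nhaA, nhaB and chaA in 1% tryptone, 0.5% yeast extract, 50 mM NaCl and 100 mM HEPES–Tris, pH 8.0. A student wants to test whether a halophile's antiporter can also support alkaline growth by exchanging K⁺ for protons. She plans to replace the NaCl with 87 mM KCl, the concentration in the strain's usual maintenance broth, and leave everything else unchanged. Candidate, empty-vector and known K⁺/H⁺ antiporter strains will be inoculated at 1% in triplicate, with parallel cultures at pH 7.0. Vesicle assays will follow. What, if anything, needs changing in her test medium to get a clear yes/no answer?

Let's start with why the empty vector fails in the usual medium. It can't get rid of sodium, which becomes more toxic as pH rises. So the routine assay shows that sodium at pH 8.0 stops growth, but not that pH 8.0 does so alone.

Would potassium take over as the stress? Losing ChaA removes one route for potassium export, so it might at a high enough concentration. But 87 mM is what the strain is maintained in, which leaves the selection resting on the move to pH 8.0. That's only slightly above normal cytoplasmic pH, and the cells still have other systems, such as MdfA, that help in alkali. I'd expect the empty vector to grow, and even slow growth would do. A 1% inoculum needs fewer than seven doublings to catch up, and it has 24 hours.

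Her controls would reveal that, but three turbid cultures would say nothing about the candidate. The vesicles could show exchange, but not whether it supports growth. Now think about what those backup systems run on. They bring protons in by sending cations out, so the added potassium may be feeding the very activity that hides her result. If she took it away, the broth ingredients would still provide a little, perhaps enough for a dedicated antiporter and too little for the host.

You couldn't predict on paper that the balance falls that way. It took an experiment to find out, and the modest evidence so far is that it does. Without added KCl, the empty vector generally stays clear at pH 8.0 while K⁺/H⁺ antiporter strains grow, although the backup systems' role remains a hypothesis. Raising the pH is a poorer remedy, because by 8.5 even a strain with a working antiporter may not grow.

So I'd make one change to her plan and omit the KCl, leaving tryptone, yeast extract and 100 mM HEPES–Tris at pH 8.0. At 24 hours she should look first for a clear empty-vector culture and a turbid positive control, with growth throughout at pH 7.0. One extra strain carrying a sodium-only antiporter would show whether stray sodium can support rescue. If that stays clear too, growth of the candidate is her yes.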